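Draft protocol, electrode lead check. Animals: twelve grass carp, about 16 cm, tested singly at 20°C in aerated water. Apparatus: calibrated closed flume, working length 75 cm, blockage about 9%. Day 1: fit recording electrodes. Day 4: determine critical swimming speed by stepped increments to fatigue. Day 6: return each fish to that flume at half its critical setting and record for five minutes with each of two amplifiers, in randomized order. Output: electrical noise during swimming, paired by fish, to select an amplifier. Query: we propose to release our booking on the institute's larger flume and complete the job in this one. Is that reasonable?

What matters here is which amplifier gives less noise on a swimming fish, so the flume needs to produce steady, comparable swimming during both recordings. A 75 cm section gives a 16 cm carp about 4.7 body lengths. Short sections can restrict burst and coast swimming near fatigue, so critical speed might be lower here than in the larger flume. That would matter if the value were being reported as the fish's capacity or transferred to another apparatus. Here it only sets a moderate speed for the same fish in the same flume, and at half that setting I expect steady swimming with ample room.

Blockage of 9% is just under the usual threshold for correction, and the local acceleration of water is much the same on both days anyway. Two days should be adequate recovery from fatigue for ten minutes of moderate effort at 20°C. Any lingering tiredness or variation in electrode placement is shared by both amplifiers, while randomized order keeps settling or lead movement from consistently favouring one.

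Could the flume itself distort the electrical comparison? Its motor may add interference, but both amplifiers face the same source at the same speed for each fish, and rejecting such pickup is part of what makes an amplifier useful. Nothing stated suggests that the choice must hold in a very different electrical environment. A snagged lead or a fish resting on the rear screen would be evident during such a short recording.

I see nothing that the larger flume would add to this paired comparison, and I am confident that the smaller one is adequate. Releasing the booking and completing the job as drafted is reasonable.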